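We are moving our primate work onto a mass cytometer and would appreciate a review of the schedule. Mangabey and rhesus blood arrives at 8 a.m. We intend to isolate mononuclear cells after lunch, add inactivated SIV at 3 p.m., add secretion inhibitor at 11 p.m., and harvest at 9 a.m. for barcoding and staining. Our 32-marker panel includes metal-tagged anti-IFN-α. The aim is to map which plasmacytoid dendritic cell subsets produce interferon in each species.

An intracellular antibody detects only cytokine still inside the cell, whether its label is a metal or a dye. IFN-α induction by inactivated SIV is already strong at 2 hours and fades earlier in sooty mangabeys than in rhesus macaques. By 11 p.m., many mangabey producers could have released their interferon, and your map would label them nonproducers. Barcoding cannot correct that loss.

I would rearrange the day as follows.

1. Isolate cells as soon as the blood arrives, with equal handling times for both species. Holding blood may sharply reduce mangabey responses, although the evidence is thin.
2. Stimulate straight after preparation, say at 10 a.m., alongside unstimulated, microvesicle and CL097 controls.
3. Add brefeldin A at 10 µg/mL 2 hours later, at noon. This is the most important change.
4. Harvest 18 hours after stimulation, which means arranging cover for 4 a.m.

Before committing the full panel, split one draw per species among blocks at 2, 4 and 8 hours to confirm that your schedule captures the shorter response.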